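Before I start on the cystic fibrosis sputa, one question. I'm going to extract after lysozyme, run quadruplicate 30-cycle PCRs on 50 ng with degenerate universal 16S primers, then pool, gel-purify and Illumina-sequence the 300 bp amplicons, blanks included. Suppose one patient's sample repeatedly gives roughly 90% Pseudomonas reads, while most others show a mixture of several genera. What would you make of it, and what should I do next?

I'd read that as a sample really dominated by Pseudomonas, which is common in cystic fibrosis, especially with chronic infection.

Could the PCR simply be favouring it? Some bias is likely, and repeats would reproduce it. But to turn, say, 30% of the templates into 90% of the reads, Pseudomonas would need roughly a twentyfold advantage over everything else combined. That is a lot to ask of degenerate universal primers, and your other sputa go through the same reactions and still come out mixed. Ordinary bias could shift the figure somewhat, but it is very unlikely to create that contrast. With 50 ng of input and clean blanks, reagent contamination is a poor explanation too.

So I'd keep the sample in the analysis and report it as a low-diversity, Pseudomonas-dominated community, at about 90% of reads. Next I'd look at the patient's routine cultures to see whether it is P. aeruginosa, and relate the profile to age, lung function and recent antibiotics. Your protocol can go ahead as it stands.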